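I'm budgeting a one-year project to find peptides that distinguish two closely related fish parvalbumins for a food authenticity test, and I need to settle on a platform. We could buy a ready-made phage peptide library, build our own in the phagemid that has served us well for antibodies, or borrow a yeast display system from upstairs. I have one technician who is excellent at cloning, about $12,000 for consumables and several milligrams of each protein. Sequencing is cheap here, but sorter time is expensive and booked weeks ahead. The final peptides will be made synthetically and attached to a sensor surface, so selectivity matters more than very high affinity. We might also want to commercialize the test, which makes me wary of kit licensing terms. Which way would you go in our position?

I'd build the library in your own phagemid. It suits your technician, needs no sorter and avoids kit terms, though you should check the vector's and helper's commercial restrictions too.

Antibody phagemids often have a long tagged linker before p3, which may make selective hydrophobic peptides stick to blocked wells. Before building, I'd cut yours to three alanines by inverse PCR, removing the tags and any amber codon. The best spacer may vary, so compare both versions with a known peptide binder on its target and blocker-only wells.

Make linear 12-mer and disulfide-constrained NNK libraries on p3, aiming for about a billion transformants each, and allow two to three months. Roughly, I'd budget $3,000 for construction, $2,500 for panning and sequencing, $4,500 for synthetic peptides and $2,000 in reserve.

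Run three rounds on each biotinylated parvalbumin, starting with multivalent display to catch weak binders. From round two, add a tenfold or greater excess of the other protein, unlabeled, to soak up cross-reactive clones. Sequence every round, including a bead-only control, and choose families that enrich on just one protein. Keep about 1 mM calcium present, since parvalbumin's conformation depends on it.

Test synthetic peptides on the sensor early, tethered through the end that was attached to phage. Use real fish extracts, including cooked samples if relevant, because other isoforms and processing can change selectivity.

A bought library is better if speed becomes the priority and you can get acceptable commercial terms in writing. I'd borrow the yeast only if a promising lead needs finer selectivity tuning.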